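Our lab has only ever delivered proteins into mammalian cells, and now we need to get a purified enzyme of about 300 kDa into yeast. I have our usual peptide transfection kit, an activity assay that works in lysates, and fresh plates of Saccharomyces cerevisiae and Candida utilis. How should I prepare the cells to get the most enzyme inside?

Both yeasts take up Xfect-complexed protein about as well intact as they do as spheroplasts, even 465 kDa β-galactosidase, so digesting the wall adds fragility for no demonstrated gain. Concentrate on buffer, then culture age. Harvest from YPD below OD600 1, wash into salt-free 10 mM MES, pH 6.0, and incubate with the complexes for an hour. In C. utilis, expect two to three times the activity of the usual PBS procedure. Evidence across strains is thin, so compare both buffers at early and mid-log phase, removing surface enzyme with trypsin before assaying.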